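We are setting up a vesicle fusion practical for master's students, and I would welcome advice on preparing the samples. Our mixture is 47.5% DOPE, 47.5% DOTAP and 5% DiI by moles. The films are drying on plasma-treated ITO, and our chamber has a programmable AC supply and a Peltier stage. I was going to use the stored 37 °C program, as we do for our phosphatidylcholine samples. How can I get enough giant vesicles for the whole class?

At 37 °C, this much DiI turns an otherwise lamellar blend into connected bilayers and inverted micellar structures. That is the likely reason such films yield practically nothing, even on treated slides with stronger fields. Room temperature is also too warm.

Reprogram the Peltier stage so that the chamber itself stays between 2 and 4 °C, and swell in 150 mM sucrose for three hours, raising your usual amplitude as needed. Avoid warming the hydrated film first, because those structures seem to persist. This recipe is empirical, so rehearse it before class. The students' microscopes need no cooling.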